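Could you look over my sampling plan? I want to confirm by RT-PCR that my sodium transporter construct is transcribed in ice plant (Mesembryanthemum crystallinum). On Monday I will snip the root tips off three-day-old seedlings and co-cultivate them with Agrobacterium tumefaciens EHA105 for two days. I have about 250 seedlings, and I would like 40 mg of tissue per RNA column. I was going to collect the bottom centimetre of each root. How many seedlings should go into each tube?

The usual approach is to sample beside the cut, but here that could make a working construct look dead. In young ice plant seedlings, EHA105 gives transient expression mainly in the cotyledons, occasionally in hypocotyls, and none that GUS staining detects in roots. **Collect cotyledons.** Whole seedlings would probably dilute the signal.

1. Keep removing the root tips, because wounding raises the share of seedlings that express. Infect at three days as planned. Five days is nearly as good, but week-old seedlings respond poorly.
2. Induce the bacteria in acidic AB-MES medium with 200 µM acetosyringone. Co-cultivate for two days and allow one day of recovery.
3. Infect a parallel batch with intron-containing GUS, ideally using your strain and promoter, and stain those seedlings whole to confirm the expressing organ. Bacteria cannot splice the intron, so the blue colour comes from plant cells.
4. Weigh spare cotyledon pairs and calculate n = target mass / mass per pair, staying below column capacity. If a pair weighs 1 mg, you need 40 seedlings per tube. Expect about three quarters to contribute expressing cotyledons, and substitute your own staining rate once you have it. The fraction of expressing cells may be much lower.
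5. Cut off the cotyledons, blot them and freeze them immediately, leaving out hypocotyls and roots.
6. Amplify a plant reference transcript alongside the transporter. Include a no-RT control to reveal DNA carryover and a plasmid control to show that the primers work. If only the reference amplifies from your cDNA, check the stained batch before blaming the construct.

The evidence for this pattern is limited and rests on staining, so sensitive RT-PCR might find traces in roots. If you need root expression, try A. rhizogenes A4 or A8196, harvest one to two days after co-cultivation, and confirm the location with intron-containing GUS.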